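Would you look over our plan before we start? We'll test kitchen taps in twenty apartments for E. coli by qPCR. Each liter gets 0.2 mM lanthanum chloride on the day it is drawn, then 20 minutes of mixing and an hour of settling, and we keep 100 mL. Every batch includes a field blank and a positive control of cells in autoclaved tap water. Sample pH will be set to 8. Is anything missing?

Carryover between apartments is what most reviewers would query, and your field blanks give you a check on that.

I'm more interested in the positive control, whose water is prepared differently from the samples. A control vouches only for the conditions it shares with them. If its preparation happens to favor a reaction on which the method depends, it will pass on the very days when the samples fail. Matching one convenient property, such as pH, doesn't make two liquids chemically equivalent.

That is a real risk with lanthanum, which can gather most bacteria from autoclaved tap water while leaving those in fresh tap water unconcentrated. The reason is probably low alkalinity, meaning the capacity to neutralize acid, which a pH reading doesn't measure. You could have a strong positive control beside twenty falsely reassuring results.

Drop the pH step, since adjustment between 7 and 9 doesn't restore capture. Instead, dissolve sodium bicarbonate to 20 mM, 1.68 g per liter, before adding lanthanum. The improvement is large, although it differs from species to species. Make the positive control in unautoclaved apartment water as well.

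Before the survey, try replicates with 0, 10 and 20 mM bicarbonate and 10⁶ to 10⁷ CFU per liter. Divide the copies in the floc phase by the copies in both phases. A result near 10% is no enrichment, and above 60% is a reasonable signal to begin.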